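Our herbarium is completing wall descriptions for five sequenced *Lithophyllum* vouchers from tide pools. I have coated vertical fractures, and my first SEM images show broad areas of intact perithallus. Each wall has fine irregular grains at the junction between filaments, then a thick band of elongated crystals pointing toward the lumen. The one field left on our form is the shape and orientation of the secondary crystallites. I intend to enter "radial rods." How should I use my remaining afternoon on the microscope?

Stay in the perithallus and document that reading for each voucher.

The choice of tissue becomes a problem when the character is primary crystallite shape. In *Lithophyllum*, that outermost layer often looks granular in the perithallus, and usually in the epithallus too, so a plant with rhomboidal plates can be misclassified. For that character, you would seek the regular plates of the basal hypothallus, or of a secondary hypothallus covering an old conceptacle. The evidence for doing so is limited and results vary among labs, so compare tissues within a voucher before relying on it.

Your form, however, asks for the secondary crystallites. They make up a separate layer, which you can already see clearly, and hunting for hypothallus would add nothing needed for this entry.

1. At low magnification, select several cleanly broken areas of perithallus, avoiding borings and debris.
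2. Find cells whose side walls are exposed from the lumen to the junction with the next filament, so that you can identify the layers by position.
3. Locate the thick secondary band between the thin outer primary layer and any granular lining of the lumen.
4. Confirm that its crystals are elongated and stand roughly perpendicular to the cell membrane. Apparent rods that follow the cell outline may be primary plates seen from the edge, so leave those out.
5. Repeat in several cells per voucher, saving an overview and a close view with scale bars.
6. Wherever the pattern holds, enter "secondary crystallites are radial rods, observed in perithallus," along with the image numbers. Using that tissue throughout keeps the five descriptions comparable.

The fine grains between filaments do not weaken this conclusion, because they lie outside the band you are describing. Once you have confirmed the rods in each voucher, you can complete the forms as you intended.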